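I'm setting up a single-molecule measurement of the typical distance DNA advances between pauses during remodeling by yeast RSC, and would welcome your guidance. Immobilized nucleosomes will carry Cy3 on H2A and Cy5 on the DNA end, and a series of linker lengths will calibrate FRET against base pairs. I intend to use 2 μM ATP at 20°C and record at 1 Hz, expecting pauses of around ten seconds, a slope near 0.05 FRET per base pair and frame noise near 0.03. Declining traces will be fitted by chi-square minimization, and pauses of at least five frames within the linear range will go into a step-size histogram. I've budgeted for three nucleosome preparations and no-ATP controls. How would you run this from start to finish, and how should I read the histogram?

Whether fitting invents or hides steps depends on signal against noise. One base pair gives 0.05 FRET, while the difference between adjacent plateaus has an uncertainty of roughly 0.019 at five frames each and 0.013 at ten. That is 0.3 to 0.4 bp, so 2 bp steps are clear and 1 bp steps mostly detectable. With a sensible stopping penalty, fitting should not dictate the peak.

Short pauses are the other limit. With exponential ten-second dwells, about 40% last under five seconds. Merging across them would inflate the mean, but roughly 60% of measured advances would remain single steps, preserving the main peak.

Calibrate each preparation, selecting nucleosomes with a single Cy3 on the proximal H2A by FRET level and one-step bleaching. Bind RSC, add ATP with oxygen scavenger, and record for several minutes. The linear range, roughly 10 to 12 bp, should be crossed in a minute or two. Set the fitting penalty using no-ATP and simulated traces, exclude bleaching events, and convert a few hundred plateau differences to base pairs.

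The plan should work. Read the main peak as the typical advance between resolved pauses, and larger multiples as partly merged steps. It need not equal movement per ATP.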